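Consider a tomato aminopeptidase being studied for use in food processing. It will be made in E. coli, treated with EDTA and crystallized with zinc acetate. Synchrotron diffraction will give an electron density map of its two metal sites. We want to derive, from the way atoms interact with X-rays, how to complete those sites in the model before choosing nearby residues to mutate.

The natural first move is to put zinc into both sites and look for anomalous peaks near 1 Å. That assumes the added metal is the bound one. In Trypanosoma brucei acidic leucine aminopeptidase, the same treatment can leave what is most likely manganese at both sites, so the tomato enzyme should be checked.

Ordinary density reflects electron count, and zinc's 30 are close enough to manganese's 25 for occupancy and B factors to disguise the difference. Both also scatter anomalously near 1 Å. We need properties specific to the element.

One is emission. An atom that loses an inner electron fluoresces at a characteristic energy, 8.64 keV for zinc and 5.90 keV for manganese. So begin by exciting the crystal at 0.98 Å, which is energetic enough for both, and repeat with a loop of surrounding solution. If zinc exceeds that blank and no other transition metal appears, model it wherever a strong anomalous peak has suitable geometry.

Otherwise we need positions, which spectra lack. Anomalous scattering follows absorption, and zinc's absorption drops abruptly at wavelengths beyond 1.283 Å. Manganese's keeps climbing until 1.896 Å. Hence collect at 0.98 and 1.305 Å from the same crystal. Keep Friedel mates separate, since their differences carry the signal, and calculate both anomalous difference maps with refined model phases and one resolution cutoff.

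For each site, take R = peak at 1.305 Å / peak at 0.98 Å. With similar data quality, R is about 0.2 for zinc and about 1.5 for manganese, and a value between may reflect a mixture. If quality differs, divide each peak by visible sulfur peaks first. Sulfur also strengthens, so manganese then stays level while zinc collapses.

Iron, cobalt, nickel and copper rise as well. A rise therefore only excludes zinc as the main occupant. Use fluorescence to name the element, crossing further edges if several candidates remain.

None of this establishes the cofactor in the plant. Leave sites without metal density empty, call untested assignments provisional, and build the element that both measurements support.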